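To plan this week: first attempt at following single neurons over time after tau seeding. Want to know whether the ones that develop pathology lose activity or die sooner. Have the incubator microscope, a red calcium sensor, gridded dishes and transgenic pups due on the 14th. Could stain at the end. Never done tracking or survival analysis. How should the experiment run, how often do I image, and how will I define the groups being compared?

I'll image the same fields daily for about three weeks after seeding, and group neurons by their inclusion status on a fixed day. That needs a live tau reporter, because staining at the end can't classify cells that have already died. This week I'll order a green-tagged, aggregation-prone tau AAV matched to my fibrils, and rehearse relocating fields on spare cultures.

I'll transduce with reporter and calcium sensor around day 3 in vitro, record a baseline around day 10, then add fibrils or vehicle. Survival needs only dim daily snapshots, while activity needs two-minute movies at about 10 Hz twice weekly, always before feeding. A rarely imaged dish will reveal phototoxicity. I'll aim for 100 neurons per condition in the pilot, then repeat across at least three litters.

My groups will be vehicle, seeded with inclusions and seeded without, assigned at perhaps seven days after seeding and compared only from then on. Using "ever developed an inclusion" would favour that group, since cells must survive long enough to qualify. Kaplan-Meier curves will do initially, then a Cox model with inclusion status changing over time, accounting for litter.

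Seeded P301S neurons without inclusions can carry early phospho-tau that detergent extraction hides, so vehicle is my baseline. This varies between systems, so I'll pilot AT8 on unextracted seeded and vehicle dishes. If it separates them, I'll score early pathology separately in survivors. If both are bright, as viral tau can cause, I'll just confirm inclusions with MC1.

Death means soma fragmentation or disappearance, never silence alone, and cells lost from view or alive at the end are censored. If the reporter isn't ready, I'll compare seeded with vehicle dishes, and use final staining to compare activity histories among survivors only.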